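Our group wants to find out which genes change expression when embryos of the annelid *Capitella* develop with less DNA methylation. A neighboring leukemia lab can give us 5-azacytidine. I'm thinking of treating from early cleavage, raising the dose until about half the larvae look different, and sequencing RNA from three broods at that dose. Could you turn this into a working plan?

Measure methylation itself before choosing a drug or dose. In early *Owenia* and *Nematostella*, cytidine analogs disrupt development while leaving most methylation in place. Whether *Capitella* responds alike needs testing, and abnormal larvae won't answer that.

Divide replicate broods among several doses of 5-azacytidine, zebularine and GSK-3484862, with matching solvent controls. Zebularine is the best of the analogs in *Owenia*, though weak. GSK-3484862 works well in the anemone but has no established effect in annelids.

Follow cleavage, gastrulation, survival and organ formation, distinguishing patterned larvae from disorganized embryos. Assay each group by shallow enzymatic methyl sequencing with unmethylated and methylated spike-ins. Express the decline in percentage points and as a share of the control level.

Where nothing declines, try another compound, dose or window. Where decline accompanies deformity, add a second method, such as genetic disruption, because toxicity could explain the expression changes. Where methylation declines and larvae develop normally, go ahead, repeat the assay on the final broods, and let the measured decline set how many you need.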